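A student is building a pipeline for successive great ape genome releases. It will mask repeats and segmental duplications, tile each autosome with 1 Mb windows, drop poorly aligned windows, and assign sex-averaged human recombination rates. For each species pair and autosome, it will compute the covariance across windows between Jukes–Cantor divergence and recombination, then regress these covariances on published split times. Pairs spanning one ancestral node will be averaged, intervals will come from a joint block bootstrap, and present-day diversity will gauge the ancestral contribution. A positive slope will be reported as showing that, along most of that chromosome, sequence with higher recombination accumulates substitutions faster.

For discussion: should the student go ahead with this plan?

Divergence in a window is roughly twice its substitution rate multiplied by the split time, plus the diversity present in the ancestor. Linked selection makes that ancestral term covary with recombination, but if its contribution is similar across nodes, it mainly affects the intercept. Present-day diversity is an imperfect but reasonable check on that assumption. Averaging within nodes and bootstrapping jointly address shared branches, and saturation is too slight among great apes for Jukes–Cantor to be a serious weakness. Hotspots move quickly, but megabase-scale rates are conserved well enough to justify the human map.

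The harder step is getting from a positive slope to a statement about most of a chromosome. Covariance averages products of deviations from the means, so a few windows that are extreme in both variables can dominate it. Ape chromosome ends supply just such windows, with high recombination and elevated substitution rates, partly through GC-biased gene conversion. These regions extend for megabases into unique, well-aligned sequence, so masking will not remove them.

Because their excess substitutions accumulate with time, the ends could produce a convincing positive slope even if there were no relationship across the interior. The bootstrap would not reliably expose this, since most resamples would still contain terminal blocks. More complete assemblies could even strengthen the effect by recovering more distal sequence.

Is a flat interior the worst case, though? That depends on whether anything makes substitution slower where recombination is higher. Purifying selection can, because recombination helps it remove mildly harmful mutations before they fix. Away from the ends, where gene conversion is weaker, that effect could prevail. The interior covariance would then fall with split time while the total rose, and the student would report the opposite of what happens along most of the chromosome. Evidence for such a reversal is mixed, so each autosome needs its own check.

I would not go ahead as planned. The student should repeat each regression on the middle half of the chromosome, moving the cutoff to confirm that the sign is stable, and report the interior and whole-chromosome slopes separately. A negative interior slope should be read as slower substitution where recombination is higher, which is consistent with purifying selection without proving it. The proposed wording is justified only where the interior slope is also positive.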